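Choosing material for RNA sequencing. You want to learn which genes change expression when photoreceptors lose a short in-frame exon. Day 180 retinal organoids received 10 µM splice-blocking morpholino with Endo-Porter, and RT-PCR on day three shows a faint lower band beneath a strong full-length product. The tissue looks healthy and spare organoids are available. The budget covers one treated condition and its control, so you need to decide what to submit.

Likely cause of the faint band: The harvest was early. In mature organoids, skipping can accumulate for weeks, reaching roughly a third of transcripts a month after one dose, or over half with weekly dosing. Sequencing on day three would compare two nearly identical groups.

Remedy: Give the spare organoids four weekly 10 µM doses, treating an age-matched group with control oligo and recording medium changes. Sample weekly and calculate percent skipping as 100 × skipped / (skipped + full-length). Submit week four RNA once quantitative PCR confirms loss of the exon-containing transcript.

If skipping remains low: Extend the culture or add doses first. Toxicity rises from about 25 µM, so a stronger dose may fill your gene list with injury responses. Monitor lactate dehydrogenase release.

Before interpreting the list: Measure total transcript and protein, because even an in-frame skip can lower protein. Exon-specific claims need comparison with a knockdown of all isoforms.

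Evidence for this timing is limited, so let your weekly gels confirm it before you order libraries.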